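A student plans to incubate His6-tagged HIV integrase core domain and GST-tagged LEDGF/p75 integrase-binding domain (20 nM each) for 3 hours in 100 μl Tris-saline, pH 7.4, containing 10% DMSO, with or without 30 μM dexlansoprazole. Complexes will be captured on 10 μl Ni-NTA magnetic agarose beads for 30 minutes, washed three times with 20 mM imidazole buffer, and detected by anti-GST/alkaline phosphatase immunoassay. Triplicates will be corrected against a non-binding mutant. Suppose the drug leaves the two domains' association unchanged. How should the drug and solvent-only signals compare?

If the signals differed despite unchanged association, the fault would lie in capture or detection. The non-binding mutant would miss this, because it gives little signal whether or not those steps work.

Capture is the first place to look. Dexlansoprazole has benzimidazole and pyridine nitrogens that can coordinate metals, so it might occupy the nickel or mask the His6 tag. The well contains 3 nmol of drug and only 2 pmol of integrase, but affinity matters as well as excess. NTA holds nickel far too tightly for such a modest ligand to strip it, and His6 binds through several histidines at once. That attachment tolerates your 20 mM imidazole washes, nearly 700 times the drug concentration. The drug would need to compete thousands of times better than imidazole, on beads with ample spare capacity, which is unlikely. Nor is there an evident reason for it to bind a flexible histidine tag tightly.

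Detection could also suffer if the drug inhibited alkaline phosphatase or modified GST. However, free drug is washed away before the enzyme arrives. Proton pump inhibitors do form cysteine-reactive species, but this is acid-driven and slow at pH 7.4. Some modification over three hours is possible, though it would have to destroy a substantial share of the antibody's binding sites to matter. The DMSO is matched, so its effects are shared.

You should expect essentially equal corrected signals, with the drug wells at about 100% of solvent-only within assay scatter. If a reproducible drop did appear, running a doubly tagged His6-GST protein with and without drug would show whether capture or detection was responsible.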